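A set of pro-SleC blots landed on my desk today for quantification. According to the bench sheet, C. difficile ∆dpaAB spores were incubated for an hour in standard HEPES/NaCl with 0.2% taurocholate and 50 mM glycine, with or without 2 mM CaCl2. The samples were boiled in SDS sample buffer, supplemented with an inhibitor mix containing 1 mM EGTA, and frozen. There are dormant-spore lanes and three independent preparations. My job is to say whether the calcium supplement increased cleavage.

I need to be sure what the unsupplemented lanes represent. Had EGTA been present during the incubation, they would be a poor baseline. Germination appears to depend on low-micromolar calcium, probably as a cofactor, well below the amounts that provide a co-germinant signal. Chelation would remove both contributions and exaggerate the apparent importance of the signal. I would then want fresh samples in untreated buffer, with a micromolar EGTA series and matched calcium rescue run on the side.

Here the EGTA went in after boiling. The spores had their normal trace calcium for the whole hour, and cleavage had already been stopped when the chelator arrived. The ordinary comparison is valid.

I will choose unsaturated exposures, subtract local background, and calculate cleaved SleC divided by the sum of cleaved SleC and pro-SleC in each lane. After checking the dormant lanes for baseline cleavage, I will compare conditions within each preparation. A consistently higher fraction with CaCl2 will mean that the supplement increased cleavage at one hour.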